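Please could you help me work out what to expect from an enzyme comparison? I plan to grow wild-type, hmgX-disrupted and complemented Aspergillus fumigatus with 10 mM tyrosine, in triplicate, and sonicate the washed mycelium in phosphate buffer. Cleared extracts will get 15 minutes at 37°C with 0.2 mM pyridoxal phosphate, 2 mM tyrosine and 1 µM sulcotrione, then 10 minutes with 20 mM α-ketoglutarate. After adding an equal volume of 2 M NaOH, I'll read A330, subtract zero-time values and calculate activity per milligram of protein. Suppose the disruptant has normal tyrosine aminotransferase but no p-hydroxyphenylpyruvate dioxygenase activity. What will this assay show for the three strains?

Start with what produces the absorbance. Tyrosine aminotransferase uses pyridoxal phosphate to transfer the amino group from tyrosine to α-ketoglutarate, forming p-hydroxyphenylpyruvate. The NaOH stops the reaction and, in air, converts that product to p-hydroxybenzaldehyde, which absorbs strongly near 330 nm. Your assay therefore measures the aminotransferase.

The dioxygenase acts one step later and could affect the reading by consuming p-hydroxyphenylpyruvate. Sulcotrione is a potent inhibitor of that enzyme, and the preincubation gives it time to bind. The wild-type and complemented extracts should thus accumulate product just as the disruptant extract does.

Could something other than the enzyme contribute to the signal? The disruptant may build up p-hydroxyphenylpyruvate while growing on tyrosine, and the other strains may carry some pyomelanin. Washing removes most of the extracellular material, while what remains in the extract is already present at time zero and is subtracted, along with the absorbance of the reagents. To mimic activity, a signal would have to grow during the ten-minute reaction. Pyridoxal phosphate can transaminate amino acids without an enzyme, but this is slow at 37°C near neutral pH, and the same reagents are in every tube. It should neither rival the enzymatic rate nor create a difference between strains. The disruptant may have a higher zero-time reading, but that will not raise its calculated activity.

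All three strains should show a clear increase in A330 and about the same activity per milligram of protein, within the scatter of your triplicates. The disruptant will look like the wild type and the complemented strain, showing that its tyrosine aminotransferase is intact, and its missing dioxygenase activity will not be visible in this assay.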